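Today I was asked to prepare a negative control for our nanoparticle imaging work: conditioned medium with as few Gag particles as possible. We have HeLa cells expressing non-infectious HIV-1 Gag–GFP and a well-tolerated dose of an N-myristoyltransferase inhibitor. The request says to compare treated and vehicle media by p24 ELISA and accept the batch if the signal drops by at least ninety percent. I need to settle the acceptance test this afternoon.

That rule could make me discard a good batch. Unassembled Gag may leave cells in soluble form, so p24 could hold steady or rise despite blocked assembly. I can't assume a rise in HeLa, so I'll measure both quantities. I'll clear at 3,000 g for 10 minutes, save an aliquot for total p24, and pellet the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. After blotting equal pellet proportions, I'll apply the acceptance threshold to pelleted Gag, treated divided by vehicle.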